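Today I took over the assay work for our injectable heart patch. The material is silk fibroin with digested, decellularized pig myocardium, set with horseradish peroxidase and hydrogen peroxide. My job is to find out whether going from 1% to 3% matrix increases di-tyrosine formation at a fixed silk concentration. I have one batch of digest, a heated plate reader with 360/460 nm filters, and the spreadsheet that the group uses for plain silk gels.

Normally I would subtract the starting read or a no-peroxide well, but both assume that the reaction leaves the background alone. Digested ECM can lose fluorescence for about ten minutes after it meets HRP and peroxide, and extra peroxide makes the loss larger. A strong silk signal could cover that up, leaving a convincing curve that reads too low. The evidence comes from meniscus, so I need to check whether heart matrix does it too.

Here is my plan.

1. I'll plate silk alone, both blends, and matrix alone at 1% and 3%, all with identical enzyme and peroxide doses. Additional matrix wells without HRP will show drift.
2. I'll read right before peroxide, right after, and every two minutes through the plateau. The first read is F(0) unless dilution is appreciable, in which case I'll use the second.
3. I'll calculate F(t) − F(0) for each silk and blend well, giving S(t) and B(t).
4. I'll average the reacting matrix-only traces at each concentration and find when they are lowest. That time, tmin, is the zero that matters most. If there is no dip, the old spreadsheet is adequate.
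5. For each of those wells, I'll calculate E(t) = F(t) − F(tmin) from tmin onward and keep D = F(0) − F(tmin) in its own column. I can't recover any crosslinking that occurred during the fall.
6. I'll draw each B(t) next to its matching S(t) + E(t). I won't assume they agree, since silk could reduce the loss or bond to the matrix.
7. I'll add the matching D to each blend's plateau. This is only a rough test, because the loss inside a blend is unknown. If it changes the comparison between 1% and 3%, I'll report that comparison as unresolved.

I'll also test gelation separately, since a brighter well may still be liquid.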